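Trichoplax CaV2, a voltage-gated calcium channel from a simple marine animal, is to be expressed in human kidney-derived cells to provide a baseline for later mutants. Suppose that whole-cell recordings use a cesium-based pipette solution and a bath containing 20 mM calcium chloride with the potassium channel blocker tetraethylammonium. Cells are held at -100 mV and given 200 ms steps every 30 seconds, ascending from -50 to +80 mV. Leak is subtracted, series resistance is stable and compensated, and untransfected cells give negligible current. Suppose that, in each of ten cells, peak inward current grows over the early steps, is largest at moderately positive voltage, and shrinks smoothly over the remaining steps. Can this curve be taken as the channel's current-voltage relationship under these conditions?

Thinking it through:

Because the steps ascend, voltage and elapsed time increase together, and I wonder first whether the falling limb could reflect accumulating inactivation. Each pulse lasts 200 ms and is followed by almost 30 seconds at -100 mV, a strongly restoring potential. Even a sluggish recovery time constant of ten seconds would allow three time constants, returning 95% of whatever had inactivated. That interval also gives entering calcium ample time to clear, so little should carry over between pulses.

Rundown is the other way time could intrude, since calcium currents can fade during whole-cell dialysis. If the increments are 10 mV, the series takes six and a half minutes. Supposing a substantial 25% loss over that period, each step would lose about 2% relative to its predecessor. That would trim the late points and move a rounded peak by only a millivolt or so. Channel opening, by contrast, can increase severalfold in one step, and driving force falls by tens of percent per step as reversal approaches. Ordinary drift is too gradual to create this shape, and nothing described points to a more drastic loss.

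Could an outward current be cancelling the inward one at positive voltages? Internal cesium and external tetraethylammonium suppress potassium currents, leak is subtracted, and untransfected cells show negligible current. Any cesium leaving through CaV2 itself is part of its behavior in these solutions. Voltage error also seems unlikely to matter, given compact cells and stable, compensated series resistance.

The positive position of the peak makes sense too. Calcium at 20 mM screens negative membrane surface charge, so more depolarization is needed to open the channels. Current grows as opening increases, then shrinks once opening saturates and driving force declines.

Yes, I would take this curve as the channel's peak current-voltage relationship under these conditions. With the same behavior in all ten cells, I am reasonably sure it is a sound baseline for mutants recorded the same way.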